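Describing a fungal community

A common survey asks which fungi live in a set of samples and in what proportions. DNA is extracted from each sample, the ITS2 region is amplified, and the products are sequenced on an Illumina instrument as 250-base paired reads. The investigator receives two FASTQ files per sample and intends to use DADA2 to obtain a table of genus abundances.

In certain fungi, read quality collapses midway along the read. Standard DADA2 settings leave these tails attached, so the pairs fail filtering or merging, and even a dominant genus can vanish. Trim each read according to its own quality first. After removing primers and read-through, run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on every sample. This cuts where mean quality across five bases first falls below 20. Filter the surviving pairs with truncLen=0, learn errors, denoise and merge. Compare with an untrimmed analysis to identify recovered genera and any long amplicons lost through insufficient overlap.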